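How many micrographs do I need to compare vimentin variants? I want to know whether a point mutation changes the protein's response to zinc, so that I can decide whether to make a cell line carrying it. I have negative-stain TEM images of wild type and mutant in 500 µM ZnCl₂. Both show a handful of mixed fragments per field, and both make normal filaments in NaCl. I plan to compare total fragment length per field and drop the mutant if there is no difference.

More micrographs will not settle this, because the fragments may represent little of the product. With zinc, vimentin can form large bundles that scarcely appear on stained grids, perhaps because preparation removes them. A mutant unable to bundle could then score much like a wild type that bundles well, and you would discard it wrongly.

Base the decision on reactions that are never moved or rinsed. For each variant, put 5 µL of 10 µM protein on glass and stir in 5 µL of 1 mM ZnCl₂. After 15 minutes under a coverslip, kept moist, compare broad areas using differential interference contrast. Include a protein-free blank, and titrate up to 2.5 mM final zinc, where bundling of hamster vimentin is best established. Mixing FITC-labelled protein 1:4 with unlabelled protein lets you confirm by fluorescence that the fibres contain vimentin.

Glass and mixing may alter bundle shape, so support any difference with the fraction pelleted after 30 minutes at 100,000 × g. Your NaCl images remain valid. Before making the cell line, remember that these doses far exceed free cellular zinc, so a difference need not carry over to cells.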